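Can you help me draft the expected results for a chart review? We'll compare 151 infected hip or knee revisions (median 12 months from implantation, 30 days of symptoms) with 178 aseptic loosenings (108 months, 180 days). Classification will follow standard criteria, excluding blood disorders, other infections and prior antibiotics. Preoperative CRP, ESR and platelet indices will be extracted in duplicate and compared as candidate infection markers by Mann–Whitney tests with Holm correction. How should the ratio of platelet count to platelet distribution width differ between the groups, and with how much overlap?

I would start from the biology: sustained inflammation raises interleukin-6 and thrombopoietin, and thirty days of symptoms is ample time for platelet counts to rise. Distribution width usually changes much less and tends to be slightly lower at higher counts, so the numerator should drive the ratio upwards.

Could the infected group's more recent implantation explain that rise? Postoperative thrombocytosis generally settles within a couple of months, so with a median of twelve months I would expect it to affect only a minority. Excluding revisions within three months of surgery would check this. I also wonder about distribution width varying with analyser and time in EDTA, but provided the units and methods are consistent, that should mostly add scatter. Neither seems likely to remove the difference.

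I would draft: "The ratio of platelet count to distribution width is expected to be higher in infected revisions, probably remaining significant after Holm correction, but with substantial overlap and poorer discrimination than CRP or ESR." As rough estimates, I would expect a median 20 to 40% higher and an area under the ROC curve of 0.7 to 0.75. Many infected patients, especially those with low-grade infections, will have normal platelet counts, making the ratio an adjunct at best.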